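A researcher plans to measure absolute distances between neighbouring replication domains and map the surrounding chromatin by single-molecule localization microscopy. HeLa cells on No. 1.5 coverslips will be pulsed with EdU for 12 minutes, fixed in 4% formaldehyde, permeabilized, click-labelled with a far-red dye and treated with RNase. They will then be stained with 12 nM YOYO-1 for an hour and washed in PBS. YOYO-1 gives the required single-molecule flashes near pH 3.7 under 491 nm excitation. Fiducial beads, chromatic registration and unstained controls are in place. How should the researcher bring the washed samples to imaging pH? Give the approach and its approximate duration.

The quantity sought is an absolute distance, so the nucleus must have the same dimensions at pH 3.7 as it had in PBS. The quickest route, replacing PBS with acidic buffer, would give flashes within minutes. The question is what else it would change.

Formaldehyde crosslinks chromatin incompletely and leaves a gel that can still swell or contract. Acid protonates carboxylates and some DNA bases, altering charge balance and loosening base pairing. An abrupt change risks shrinking or distorting that gel, and a ten percent contraction would shift a 300 nm spacing by 30 nm. Beads on the coverslip would stay put, while both colour channels would contract together, so the existing controls would look perfect. A slow descent avoids steep transient gradients and should be gentler, although it cannot guarantee unchanged dimensions.

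Chemical damage might argue against going slowly, but depurination over a few hours at room temperature and this pH is slight. Loss of the replication label is also unlikely, because the click linkage is covalent and stable in mild acid. Some YOYO-1 will dissociate, but reversible binding is what produces the flashes. None of these justifies hurrying.

Glucose oxidase provides a convenient ramp by converting glucose to gluconic acid, with catalase removing the peroxide. Dissolved oxygen alone supplies too little acid to overcome full-strength PBS, so the medium needs weak buffering and access to air during the descent.

The researcher should therefore acidify gradually, over roughly three hours, in weakly buffered saline containing glucose, glucose oxidase and catalase, then seal and image near pH 3.7. The timing is an estimate and should be set by following pH in a spare chamber. As a check on geometry, compare spacings between the same EdU foci in a few nuclei before and after the ramp, accepting the procedure if changes fall below the required accuracy. Distortion from a sudden exchange is a plausible risk, and the gradual route is, with moderate confidence, the safer choice.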